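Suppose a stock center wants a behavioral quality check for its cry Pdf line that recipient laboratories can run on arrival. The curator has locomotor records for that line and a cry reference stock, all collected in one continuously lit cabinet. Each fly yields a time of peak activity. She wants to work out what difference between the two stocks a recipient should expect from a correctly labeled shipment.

Both stocks see light through their eyes. At intensity I, the reference peaks at a nearly constant time C, whereas the double mutant peaks at M(I), which varies by many hours. The difference is therefore D(I) = ((M(I) − C + 12) mod 24) − 12.

One cabinet samples one point on this curve, and an authentic shipment could look late in dim light but early in bright light. Hence, estimate D from both stocks' circular mean peaks at 30, 300 and 1,000 lux, using day two, before rhythms fade. Because phases also vary between laboratories, confirm identity by genotyping.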